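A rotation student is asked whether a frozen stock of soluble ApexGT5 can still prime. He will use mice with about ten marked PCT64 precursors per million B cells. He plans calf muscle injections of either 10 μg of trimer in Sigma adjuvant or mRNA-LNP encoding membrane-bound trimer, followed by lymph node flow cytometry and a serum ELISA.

These readouts arise when transferred cells meet antigen, expand in germinal centers and give rise to antibody-secreting cells. They therefore reflect delivery as well as protein quality.

**1. What should he expect if the stock is perfectly good?**

The mRNA will prime well and the protein will barely register. Active ApexGT5 in this adjuvant primes such rare cells poorly from muscle, so he could wrongly blame the freezer.

**2. Which procedure answers his question?**

He should use intraperitoneal delivery, which works at that dose. He mixes 10 μg in 100 μL of PBS with an equal volume of Sigma adjuvant for at least 25 minutes and injects the entire 200 μL. Near day 13, he measures marked cells in splenic germinal centers and epitope-specific IgG. Calf-injected protein and adjuvant alone serve as controls.

**3. When should he keep the stock?**

If both routes are negative, he should check the protein and transfer and retry with about 100 precursors per million. If the intraperitoneal mice respond, he should keep it, whatever the calf injections show.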